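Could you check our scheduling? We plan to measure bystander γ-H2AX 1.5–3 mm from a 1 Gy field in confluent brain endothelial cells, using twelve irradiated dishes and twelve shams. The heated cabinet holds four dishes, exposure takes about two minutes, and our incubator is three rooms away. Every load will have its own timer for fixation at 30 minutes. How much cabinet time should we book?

The usual concern with staggered loads is unequal time to fixation, which your separate timers take care of. What governs the booking is where the dishes wait, because clearing the cabinet quickly means jostling cultures in the middle of signalling. A response that spreads by repeated local release can falter when the released material is stirred away from the cells that need to sense it.

In your monolayers, bystander hemichannels open within five minutes, about when you would be walking. Moving these cultures can reduce damage in the very band you want, probably through dilution of messengers such as ATP. A fast rotation would probably give you twelve low values, and neither replication nor sham subtraction would restore the missing signal. The evidence is too sparse to supply a correction factor.

Schedule each load to stay warm and unmoved in the cabinet, in the same medium, until it is fixed there. Allowing about 40 minutes for loading, exposure, waiting and fixation, six loads need four hours. Three sessions of 80 minutes, each with one irradiated and one sham load, would also give you independent days.

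If you can't get that much time, retain a stationary subset and its shams, and carry the rest with theirs. The stationary excess minus the carried excess across 1.5–3 mm will estimate what the shortcut costs, and should be reported with your results.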